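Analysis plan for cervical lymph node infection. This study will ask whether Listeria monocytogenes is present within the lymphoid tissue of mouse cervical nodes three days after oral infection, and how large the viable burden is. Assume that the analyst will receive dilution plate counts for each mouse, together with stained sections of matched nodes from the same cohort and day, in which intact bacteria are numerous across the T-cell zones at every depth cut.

The natural first move is to summarize the colony counts and report that the bacteria have entered the nodes. For this dataset that reading is sound. It would overreach if culture stood alone. In young mice with pertussis, some strains give positive node cultures while sections show them only on the capsule or in nearby tissue, which is a reason to check location with other organisms too. Here, matched sections already place numerous intact bacteria among the T cells, so the analysis will proceed in the ordinary way.

1. Each mouse will be one experimental unit. Replicate plates will be averaged, and multiple sections from one animal will not be treated as independent observations.
2. Plate counts will be converted to colony-forming units per sample by multiplying by the dilution factor and by the ratio of total homogenate volume to plated volume.
3. The detection limit will be calculated from the volume plated. Any sample without growth will be shown as below that limit and will remain in the dataset.
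4. Individual burdens will be plotted on a logarithmic axis with the median and range. The proportion of mice with positive cultures will also be given.
5. Representative sections will appear beside the plot, with the T-cell zones labeled and a magnified view showing intact organisms. The legend will state that imaged and plated nodes came from the same cohort and day.
6. The text will cite microscopy for location and culture for viability. Burden will be expressed for the whole node, since that is the material plated.

No further sectioning is scheduled, because deeper sampling serves to test an apparently empty interior and these interiors are well populated. Separate cultures of trimmings are also unnecessary for the conclusion. The report will state that Listeria is present within cervical lymphoid tissue on day 3 and give the viable counts alongside.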